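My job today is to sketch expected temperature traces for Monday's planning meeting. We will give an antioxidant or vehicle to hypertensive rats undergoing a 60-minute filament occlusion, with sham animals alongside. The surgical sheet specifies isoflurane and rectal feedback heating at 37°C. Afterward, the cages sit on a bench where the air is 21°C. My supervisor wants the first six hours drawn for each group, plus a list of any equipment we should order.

I nearly drew flat shams and feverish stroke groups, but the heating ends when the rats leave the table. They will wake quickly while still losing too much heat and producing too little.

So every trace gets a dip, vehicle included. I will draw individuals bottoming out near 34.5°C at about 45 minutes after waking and approaching 37°C over the next few hours. The means should be a little shallower because the troughs will be staggered.

I have no grounds for adding fever without evidence of hypothalamic injury. Even warmed, this strain may sit at just 37–38°C after occlusion. I will label the stroke dips provisional, since they are extrapolated from nonstroke surgery.

For the order, I need implantable loggers, a cage-side thermometer, and 37°C mats. We will pilot shams and strokes at five-minute intervals, warm half of each cage for about six hours, and log for 24, warming longer if necessary. I will tabulate minima, their timing, and minutes below 36°C. Any antioxidant benefit must hold in rats that demonstrably stayed warm.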